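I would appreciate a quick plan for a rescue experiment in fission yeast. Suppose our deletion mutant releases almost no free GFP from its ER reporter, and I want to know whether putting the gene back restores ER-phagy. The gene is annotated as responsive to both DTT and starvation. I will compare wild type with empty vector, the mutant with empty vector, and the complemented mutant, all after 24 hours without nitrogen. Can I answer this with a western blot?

Yes, use the standard cleavage blot. The difficulty with that assay arises when you rank DTT against nitrogen starvation, because a difference in free GFP between those treatments could come from digestion as well as delivery. Your three strains all undergo the same starvation, and none is exposed to DTT. Any effect of DTT on proteases or vacuolar fusion is therefore absent, whatever the gene's annotation says. Within starvation, cleavage detects the kind of severe defect you want to rescue.

Grow three independent cultures of each strain to mid-log phase under selection. Wash them into nitrogen-free medium, incubate for 24 hours, and extract equal amounts of cells. Run the extracts together and probe for GFP. After subtracting background, express free GFP as a fraction of the free and full-length bands combined.

A successful rescue will raise that fraction from the low level of the empty-vector mutant toward the wild-type value. Plot the three strains side by side, and report that recovery as restoration of starvation-induced ER-phagy.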